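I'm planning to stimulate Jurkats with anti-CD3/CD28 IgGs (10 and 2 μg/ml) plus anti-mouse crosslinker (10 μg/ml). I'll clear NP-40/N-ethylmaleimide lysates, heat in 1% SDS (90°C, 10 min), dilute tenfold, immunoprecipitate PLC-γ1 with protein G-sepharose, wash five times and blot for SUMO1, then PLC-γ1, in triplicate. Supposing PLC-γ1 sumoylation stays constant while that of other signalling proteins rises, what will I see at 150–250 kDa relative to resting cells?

I'll follow one PLC-γ1 molecule through this. Within a minute or so of crosslinking, it is recruited to LAT and SLP-76 and phosphorylated, among neighbours that are gaining SUMO. At lysis, it could lose any SUMO of its own to proteases, but N-ethylmaleimide quickly alkylates their catalytic cysteines and stops the conjugating enzymes too. Its modification state should therefore survive the wait on ice.

During the clearing spin, it could be lost if it is attached to insoluble signalling clusters. To shift the result, that would have to remove a substantial share of the sumoylated pool specifically after stimulation. PLC-γ1 is largely NP-40-soluble, so I expect little effect.

My bigger concern is its company in the supernatant. Only stimulated samples contain the added IgGs, and protein G could capture those along with receptor complexes and their increasingly sumoylated partners. But the molecule next spends ten minutes at 90°C in 1% SDS. It unfolds, its partners let go, and the stimulating antibodies lose their antigens, while its covalently attached SUMO stays put. After tenfold dilution, some IgG might still bind the beads, but carrying other proteins along would require denatured, dilute complexes to reassemble and survive five washes. That is very unlikely on a scale I could see. Nor should the IgG itself appear near 150 kDa, since ordinary reducing sample buffer splits it into chains of about 50 and 25 kDa.

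So I expect essentially the same SUMO1 signal at 150–250 kDa in stimulated and resting cells, relative to recovered PLC-γ1. If the modified fraction is abundant enough to detect, it should appear at roughly 170–190 kDa, perhaps with fainter higher forms. The reprobe should show a similar main band near 150–155 kDa in both. The increased sumoylation of other proteins would show in the input, but should not carry into the immunoprecipitate.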